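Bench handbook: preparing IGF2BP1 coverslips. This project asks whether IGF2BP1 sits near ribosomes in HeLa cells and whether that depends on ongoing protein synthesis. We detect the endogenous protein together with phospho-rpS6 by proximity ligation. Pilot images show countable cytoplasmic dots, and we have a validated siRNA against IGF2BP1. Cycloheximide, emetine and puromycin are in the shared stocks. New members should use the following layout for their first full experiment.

The most consequential choice is the treatment before fixation. Judge it by dose, duration and eIF2α status, because keeping ribosomes on mRNA does not necessarily keep their partners attached.

1. **Treat the preservation arm gently.** Use 100 µg/ml cycloheximide for 15 minutes at 37 °C, and have fixative ready when the timer ends. Expect about the untreated signal. Do not swap in emetine untested, since it can reduce signal despite acting irreversibly.
2. **Prepare vehicle and knockdown arms.** Vehicle shows what fixation captures unaided, and the knockdown supplies background.
3. **Prepare two disruption arms.** Give one 200 µg/ml cycloheximide for one hour and the other puromycin, which dismantles translating ribosomes. Expect markedly fewer dots in both if the association requires active translation. Cycloheximide can thus preserve or disrupt, depending on how it is used.
4. **Blot sister wells for phosphorylated and total eIF2α.** Increased phosphorylation indicates initiation arrest and warns that the cells have probably left the state we want to measure.
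5. **Measure IGF2BP1, phospho-rpS6 and total rpS6.** Counts depend on available epitopes. Even so, extra rpS6 phosphorylation after a drug will not add dots if the regulator has gone.
6. **Calculate retention from dots per cell.** Use (treated − knockdown)/(vehicle − knockdown), so that nonspecific dots do not mask a loss.
7. **Apply both acceptance criteria.** Retention in the preservation arm must be close to one, and eIF2α phosphorylation must match vehicle. If either fails, cut the time, lower the concentration or drop the inhibitor.
8. **Run sucrose gradients for independent support.** The protein should sediment with polysomes after gentle cycloheximide and shift out after puromycin.

These starting conditions have support from only one protein, so expect no particular fold change. The separate roles of dose and time are unknown, and eIF2α phosphorylation is not a proven cause of signal loss. A very short emetine pulse might work, but it must pass step 7.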